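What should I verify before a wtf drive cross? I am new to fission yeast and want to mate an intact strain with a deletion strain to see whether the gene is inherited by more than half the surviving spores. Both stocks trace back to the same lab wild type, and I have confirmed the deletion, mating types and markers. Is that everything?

You should also sequence the gene's closest paralogs, especially antidote-only ones, in both strains you will actually mate. Even within one lineage, gene conversion during an ordinary cross can turn a paralog into a suppressor that pushes transmission toward 50%. How often is unknown.

Amplify from unique flanks, Sanger-sequence the whole genes, and compare them with the reference, each other and the driver, looking for copied tracts or changed repeats. If one looks suspicious, use a verified stock or delete it in both parents, and confirm by crossing with and without it.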